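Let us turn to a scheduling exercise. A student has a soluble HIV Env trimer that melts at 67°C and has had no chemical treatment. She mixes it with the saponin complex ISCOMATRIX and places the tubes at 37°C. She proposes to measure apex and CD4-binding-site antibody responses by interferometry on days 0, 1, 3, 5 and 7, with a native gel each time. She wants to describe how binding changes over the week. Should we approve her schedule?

Yes, we should. Sampling within hours becomes necessary when unfixed trimers sit in carbomer-lecithin, which can wipe out both antibody signals within three days however respectable the melting temperature. Her adjuvant is a saponin complex. There she can expect a gradual decline, with something like half remaining after a week, and her five points should describe it well.

She goes ahead, calculating 100 × each response / that antibody's untreated starting response, within the linear range. That rough expectation comes from few trimers, so her own curves and gels will supply the answer.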